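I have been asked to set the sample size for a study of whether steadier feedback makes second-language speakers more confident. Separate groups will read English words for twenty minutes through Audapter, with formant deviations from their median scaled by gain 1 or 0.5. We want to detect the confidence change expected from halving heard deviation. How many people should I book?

Carryover between conditions is no concern, since each person gets only one. However, my calculation would take the strength of a suppression from its nominal dose, and suppression often leaves more behind than intended. The inhibitor LDN-193189 abolishes a cellular signal evoked by one growth factor but only dents it when another is used, possibly because a second receptor contributes.

Gain is my dose. If it underdelivers, the groups will be too alike, and I could miss a real benefit. Assuming a proportional effect, getting half the intended reduction would require about four times as many people.

Audapter's attenuation does fall short, probably through tracking and filtering errors. The sparse evidence puts the remainder near one half at gain 0, so 0.5 will probably be too weak. Before booking, I will pilot gains 0 and 1 and track microphone and headphone formants independently offline. Each speaker's ratio will be mean heard distance from the median over mean produced distance. I will raise the gain from 0 only if that ratio is clearly below 0.5, then calculate numbers from the reduction actually delivered.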